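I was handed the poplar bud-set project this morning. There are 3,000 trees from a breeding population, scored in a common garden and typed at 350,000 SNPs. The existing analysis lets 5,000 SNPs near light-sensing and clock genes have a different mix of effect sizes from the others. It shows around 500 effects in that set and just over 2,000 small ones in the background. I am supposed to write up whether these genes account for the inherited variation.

My first impulse is to write that they don't. But what would I see if they did? These trees are related, so many background SNPs track my candidates, and a BayesRC-style sampler can barely tell which correlated SNP owns a tiny effect. A complete candidate set could still lose effects to the background.

Could it lose 2,000? Leakage can run from the low hundreds into the thousands, but that guidance comes from simulated cattle traits, and I can't assume where poplar falls. Dismissing the background would be just as careless, since some or all of it may be real.

So I need traits whose causes I know. I'll build them on these 3,000 genotypes at the bud-set heritability, keeping both classes as they are. One batch gets causal variants solely from the candidates, and later batches get 20%, 40%, 60% and 80% from the background. I'll refit replicates and compare counts for each class and component with the real ones.

Every matching batch goes in the report. If the first matches, I'll say that the counts leave the question open.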